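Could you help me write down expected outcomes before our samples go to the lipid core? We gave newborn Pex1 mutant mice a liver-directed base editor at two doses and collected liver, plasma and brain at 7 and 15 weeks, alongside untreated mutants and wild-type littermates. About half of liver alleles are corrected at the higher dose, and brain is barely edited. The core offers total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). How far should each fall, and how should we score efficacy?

Make a separate prediction for each chemical pool, based on what supplies and clears it. For C26:0-LPC, predict roughly zero reduction in both plasma and liver, even if total hepatic C26:0 normalizes.

The total assay hydrolyzes lipids and sums free and esterified chains, so it can hide an unchanged minor species. LPC also depends on phospholipid synthesis, acyl remodeling, lysophospholipases, biliary clearance and possibly supply from uncorrected tissues. Which of these keeps it high is unknown.

Next, record your other expectations for 15 weeks:

- Phytanic and pristanic acids come from the diet and should normalize in liver and plasma. They may also fall in brain.
- Hepatic C27 bile acid intermediates should normalize, while mature bile acids may not separate your controls.
- Total very-long-chain fatty acids are mostly made in the body. They should approach wild type in liver and stay unchanged in brain.
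- Plasma total C26:1 should fall substantially, but total C26:0 only mildly.

Base efficacy on the responsive markers, and reserve tissue for total fatty acids and bile acid intermediates from every mouse assayed for LPC.

For each marker that separates age-matched controls, calculate fractional rescue as (untreated − treated) / (untreated − wild type), with a confidence interval. Compare doses and ages. A delayed response should grow with time or editing, whereas an absent one stays near zero.

Finally, check unchanged LPC against editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids. If those recover, the LPC result does not show that liver correction failed. If they also remain abnormal, suspect inadequate correction.

These expectations rest on limited mouse evidence covering about four months. They do not show that the elevation is permanent or harmless, and they may not hold in patients or with therapies reaching other tissues.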